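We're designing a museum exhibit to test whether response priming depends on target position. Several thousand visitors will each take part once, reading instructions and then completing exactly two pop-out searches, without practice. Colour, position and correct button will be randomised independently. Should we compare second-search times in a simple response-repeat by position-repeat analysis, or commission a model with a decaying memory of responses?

The wide range of visitors' ages may seem troubling, but random assignment makes that a source of noise and not bias.

A more relevant concern is that you judge an effect's reach from adjacent events, which can overlook what earlier events contribute. In long search sequences, there is some evidence that responses two or more trials old help at other positions even when the newest doesn't. Such experiments need several lags and a comparison of graded with all-or-none transfer.

For that to happen, there must be older trials. Your visitors' second search has exactly one predecessor, so the simple analysis already includes their entire history in the task, and a decay rate couldn't be estimated.

Go with the two-by-two. Calculate the switch-minus-repeat benefit at the same and different positions, and report their difference with its confidence interval.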